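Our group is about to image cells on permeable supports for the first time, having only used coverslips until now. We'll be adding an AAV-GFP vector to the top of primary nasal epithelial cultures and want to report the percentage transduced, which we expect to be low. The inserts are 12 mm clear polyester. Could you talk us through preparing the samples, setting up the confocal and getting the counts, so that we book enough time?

I'd fix and stain in the insert, mount the membrane cells up, and count from tiled z-stacks. For six inserts, allow two days for preparation, a two-hour trial session, four to six hours of imaging and a day or two for analysis.

1. Include a no-vector insert to set the GFP threshold, as airway cultures autofluoresce. Aim for three inserts per condition per donor, and allow one to two weeks for AAV expression.
2. Wash off mucus with warm PBS, then fix both sides in 4% paraformaldehyde for 15 to 20 minutes. Avoid methanol, which quenches GFP.
3. Permeabilize in 0.2% Triton X-100 for 15 minutes, block, and incubate overnight with anti-ZO-1 to mark junctions. Add anti-GFP if the signal is weak. Stain with secondaries, DAPI and far-red phalloidin for an hour.
4. Cut out the membrane with a fresh scalpel, holding only its edge and keeping it wet. Mount in antifade under a number 1.5 coverslip, with a thin spacer to prevent crushing. Practise on a spare, because membranes curl and flip easily.
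5. Scan the whole membrane at 10x to check for patchiness, then use 40x for counting. Start with sequential channels, a 1 Airy unit pinhole, 1024 pixels square and 1 µm steps from the membrane to above the highest cell. Set generous z limits, as membranes are rarely level.
6. Choose fields on a fixed grid without looking at GFP, avoiding the cut edge. Keep settings identical between samples.
7. Count GFP-positive cells and nuclei, using Fiji or Cellpose with some manual checking. Count in 3D, because projections merge overlapping nuclei.
8. Check each positive in side views, since unpolarized cells lying above the junctions may take up vector more easily. Divide positives within the epithelium by all cells within it, and report overlying positives separately. They may also have been transduced and then expelled, so check the no-vector insert, earlier time points and apical washes before dismissing them.

Rarity determines your microscope time. Counting 100 positives gives about 10% relative counting error, which means sampling 10,000 cells at 1% or 100,000 at 0.1%. At the lower end, find positives across the 10x scan, confirm their position at 40x (book extra time), and estimate total cells from your grid stacks. Flow cytometry on dissociated inserts is quicker, but loses cell position, so use it once imaging shows that overlying cells contribute little.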